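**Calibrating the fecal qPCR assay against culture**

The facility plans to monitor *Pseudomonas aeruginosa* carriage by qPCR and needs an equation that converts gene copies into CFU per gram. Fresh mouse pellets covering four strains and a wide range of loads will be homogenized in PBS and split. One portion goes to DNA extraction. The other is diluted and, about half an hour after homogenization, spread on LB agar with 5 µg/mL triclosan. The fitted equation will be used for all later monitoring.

1. **Plate the culture portion on Vogel–Bonner minimal (VBM) agar, omitting triclosan.** The planned PBS handling can prevent live cells from forming colonies on LB-triclosan, whereas VBM recovers them. The missing fraction differs among strains and seems to vary with plate density. It could therefore distort both the slope and the intercept, be mistaken for DNA from dead cells, and carry into every later estimate. One correction factor cannot remove it.
2. **If triclosan is mandatory, remove PBS from the entire workflow.** Homogenize, wash and dilute in LB broth, quickly and in the cold so that cells do not multiply. This works for pure cultures but still needs validation in feces. Do not assume saline is safe, because the mechanism is unknown.
3. **Establish recovery for all four strains.** Handle three independent cultures of each in PBS and in LB at the working time and temperature. Divide selective-agar counts by plain-LB counts and adopt a pairing that gives about one. Local confirmation matters because the findings come from only one laboratory.
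4. **Include pellets from animals without the organism.** Background colonies would inflate the reference values.
5. **Prepare the series.** Disperse each weighed pellet in 1 mL, reserve the DNA portion, and make serial transfers of 20 µL into 180 µL. Plate several levels and expect roughly tenfold steps. An abrupt drop from confluent to nearly bare calls for a repeat on VBM.
6. **Put both measurements on a per-gram basis.** For culture, CFU/g = colonies × dilution factor × homogenate mL ÷ (plated mL × sample grams).
7. **Fit the conversion.** Regress log10 CFU/g on log10 copies/g using samples quantifiable by both assays. Inspect residuals by strain and load, and test the equation on fresh samples, since it will be applied later without any plates to check it.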